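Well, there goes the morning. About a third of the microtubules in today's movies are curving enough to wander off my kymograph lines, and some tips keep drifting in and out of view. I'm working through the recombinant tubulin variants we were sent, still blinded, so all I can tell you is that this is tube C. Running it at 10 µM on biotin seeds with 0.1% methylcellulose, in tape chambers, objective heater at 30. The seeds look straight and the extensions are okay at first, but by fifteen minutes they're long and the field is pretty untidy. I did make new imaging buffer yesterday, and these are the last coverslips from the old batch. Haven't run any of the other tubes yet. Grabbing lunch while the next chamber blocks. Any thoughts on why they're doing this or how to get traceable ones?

Most likely the extensions are simply getting too long. Only the seeds are anchored, so the free ends swing sideways and out of the TIRF field, and 0.1% methylcellulose is marginal for holding them down.

After lunch, try 0.2% methylcellulose and about 7 µM tubulin, seal the chamber, and record the first ten minutes. Before loading, replay a movie:

- If only the long ones wave about, those changes should do it. If short ones flap too, suspect yesterday's buffer, since viscous methylcellulose is easy to underpipette. Use a cut tip and mix well.
- If they all lean one way, you have flow, which sealing should stop.
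- If they snag and bow between fixed points, block for longer or use fresh coverslips.
- If free ends hold a fixed curve, it could be the variant itself.

Also check whether they ever shrink. Wild type at 10 µM should show catastrophes within fifteen minutes, so if there are almost none, C may be unusually stable and the length is your result. In that case, try 3 to 5 µM, and run another tube under matching conditions, keeping one concentration common to the whole blinded set.

This morning's movies are probably salvageable with a wide segmented line drawn on a maximum projection, or with FIESTA tracking. Keep the curved ones, because dropping them biases you against long-lived microtubules.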